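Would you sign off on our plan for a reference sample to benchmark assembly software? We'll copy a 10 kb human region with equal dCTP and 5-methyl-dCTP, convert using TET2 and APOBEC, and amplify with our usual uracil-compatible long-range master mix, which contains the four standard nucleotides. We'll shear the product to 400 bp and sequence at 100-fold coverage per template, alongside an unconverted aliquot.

Not all of this is as familiar as it looks. Although the final fragments are short, an earlier step must reproduce the entire length of a heavily modified molecule. Conditions proven on unmodified material may not manage that, and later processing can only work with whatever the weakest step delivers.

For you, that step is the master-mix PCR. Converted templates of this size can give little or no full-length product with standard nucleotides. You could be left without a library, or shear incomplete products and blame the software for gaps in the assembly.

I'd sign once the PCR after conversion also contains 5-methyl-dCTP. Using it only to lay down the pattern misses its other benefit, which is that it can make an otherwise failing amplification efficient. Why it does so is unknown, and the support comes from a single region. It won't disturb your benchmark's pattern, since it pairs with G.

Use a formulation with separate nucleotides and an enzyme that incorporates the analogue. Begin with dATP, dGTP and dTTP at 200 µM each, and dCTP and 5-methyl-dCTP at 100 µM each. Run a standard-dNTP control beside it, and confirm a 10 kb band on a gel before shearing anything.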